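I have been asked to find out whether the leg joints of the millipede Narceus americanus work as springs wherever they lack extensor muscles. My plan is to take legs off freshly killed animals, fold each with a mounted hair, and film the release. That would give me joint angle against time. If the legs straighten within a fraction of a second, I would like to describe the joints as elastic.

That description needs more than a whole leg can give me. Detached Spirostreptus legs straighten quickly too, yet their isolated joints do not extend, probably because the whole leg holds hemolymph that bending pressurizes. I need a preparation that cannot hold pressure.

I will kill the animals with ethyl acetate, keep them in 1× PBS, and film a similar bend with the leg attached, detached with its coxa, and then without the coxa. A few bends must do, since repetition alone seems to slow Spirostreptus legs. Then comes the deciding step: I will cut both segments adjoining the joint at mid-length, leave the ends open, and bend it again.

If opening slows extension, I will make a small vent in a fresh leg, clear of joints and muscle attachments, and compare it with an unvented leg bent equally often. Should venting slow it, I will try refilling and sealing without inflation, crediting fluid if speed returns and otherwise leaving the cause unresolved. Only joints that spring back with both ends open will go into my report as elastic.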